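In the upper somatosensory cortex of living Cnp-mEGFP mice, most myelin sheaths outlast the loss of their axon, some by weeks, and can come to look like rows of bright pieces. Those pieces may still be joined by thin, dim membrane. If you measure remaining length by subtracting every apparent gap, any membrane your microscope misses will count as lost myelin.

Limited, qualitative evidence suggests that two-photon imaging shows these connections while confocal imaging can miss them. A detection limit is a possible explanation, but it could lie in the detector or settings rather than the excitation mode, so a better-tuned confocal might suffice. The difference has not been established on the same sheaths, and some gaps may be real.

Ordinary confocal imaging remains right for showing that sheaths outlast their axons, because missed membrane can only understate persistence. It also suits counting oligodendrocyte cell bodies and measuring bright, continuous sheaths with sharp ends.

Expect real loss with either microscope, since these cortical sheaths gradually shorten and most disappear within about a month. Their spectral confocal reflectance (SCoRe) falls most sharply on the first day, while membrane EGFP persists, so do not score lost reflectance as a lost sheath.

One way to measure length is to choose sheaths parallel to the pia, trace EGFP on eight-slice projections, and subtract signal-free breaks longer than 1.5 µm. Percent remaining is 100 × current length / baseline length. Where gaps remain unresolved, treat the summed length as a lower bound and report the end-to-end span too.

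Before collecting a time series, check whether your gaps contain membrane. This is also a cheap precaution for fragmented sheaths in other tissues or with other labels. Reimage a few fragmented sheaths and healthy neighbors on your confocal with more power or more averaging, and compare the signal in the gaps with nearby background. Blur and crossing processes also add signal, so accept only a thin strand that follows the sheath's path in individual slices. If no connections appear, image the same sheaths by two-photon if available, and switch only if it adds meaningful length. One workable setup uses 920 nm excitation (950 nm to avoid exciting mCerulean), a 20×, 1.0 NA objective and 1.5 µm z-steps.

Whichever settings reveal connections, keep them from baseline onward. Look for dim membrane before subtracting a gap, and count any you find as remaining sheath.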